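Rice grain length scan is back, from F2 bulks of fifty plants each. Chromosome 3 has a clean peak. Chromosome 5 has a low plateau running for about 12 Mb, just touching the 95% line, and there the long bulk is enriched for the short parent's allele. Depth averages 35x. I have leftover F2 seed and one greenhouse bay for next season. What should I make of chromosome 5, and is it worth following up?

Chromosome 5 is plausibly a real, smaller QTL, and it's worth a cheap marker test. The direction is no reason for doubt, since short parents often carry some lengthening alleles. The width isn't surprising either, because F2 peaks are broad, especially across a centromere, where recombination is low. But chance also produces long plateaus, as linked SNPs share the same sampled plants, and a pointwise 95% line is easily touched somewhere in a genome. Call it suggestive for now.

If you kept tissue or DNA from individual F2s, genotype them first, ideally the whole population. Deeper sequencing would help little, since averaging across windows already removes much of the read noise.

Otherwise, I'd grow about 200 leftover F2s with both parents, genotype three or four markers across the plateau and one at the chromosome 3 peak, and scan at least 20 filled grains per plant. Fit both loci together, because accounting for chromosome 3 makes the smaller effect easier to see. If space is tight, genotype seedlings and keep only the two chromosome 5 homozygous classes, which roughly doubles the information per pot.

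Measure width too, and check whether the parents differ at GW5, a major width gene on chromosome 5 whose narrow allele tends to lengthen grain. If the effect holds, save seed from recombinants for fine mapping. If it doesn't, the same plants still advance chromosome 3.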